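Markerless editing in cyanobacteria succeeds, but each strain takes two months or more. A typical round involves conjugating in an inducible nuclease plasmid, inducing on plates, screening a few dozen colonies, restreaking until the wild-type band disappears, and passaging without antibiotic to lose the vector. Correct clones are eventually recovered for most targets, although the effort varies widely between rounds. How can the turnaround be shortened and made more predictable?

I would first make killing reliable, because weak or variable cutting leaves wild-type chromosome copies that cost weeks of restreaking. Then speed up curing.

1. Build two or three guides per target and spot dilutions with and without inducer, alongside a proven guide and a nontargeting control. Aim for about a thousandfold killing without donor. If all guides kill poorly, raise nuclease expression. If transconjugants are scarce, reduce leakiness. For Cas9 in Synechocystis, start with a strong promoter and tight switch: Ptrc with its 5′ UTR, the constant region and theophylline riboswitch B. Compare designs first in other hosts.
2. Use 350 to 1,000 bp homology arms and make the edit destroy the PAM or seed.
3. Standardise culture age, light and inducer preparation, and induce several independent transconjugants, since any one may carry a broken nuclease.
4. Screen 8 to 16 colonies with one primer outside the arms, plus a wild-type-specific PCR. Restreak mixed clones on inducer, and switch guides if two passages fail.
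5. Add counterselection for curing, such as sacB if your strain tolerates sucrose, or an inducible toxin. In Synechocystis, use nickel-inducible PnrsB driving MazF, LVA-tagged to limit premature toxicity. Confirm vector loss and recheck segregation afterwards.
6. Use 1 to 3% CO2 if available, with as much light as the strain tolerates.

Four to six weeks is a reasonable goal for Synechocystis. Try Cas12a if Cas9 is toxic, or base editing for simple knockouts. Persistent mixtures with good guides suggest an essential gene, for which CRISPRi is better.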